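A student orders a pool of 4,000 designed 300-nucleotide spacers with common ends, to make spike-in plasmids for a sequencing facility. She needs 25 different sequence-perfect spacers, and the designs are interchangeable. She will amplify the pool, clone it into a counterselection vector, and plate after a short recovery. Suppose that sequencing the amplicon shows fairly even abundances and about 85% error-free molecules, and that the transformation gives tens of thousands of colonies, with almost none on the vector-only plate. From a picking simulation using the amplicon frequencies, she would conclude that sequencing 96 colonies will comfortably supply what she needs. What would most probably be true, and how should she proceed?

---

I'll start with the numbers. If colonies resemble the amplicon, 96 picks should give about 82 perfect inserts. Drawing that many from 4,000 fairly even designs produces only about one duplicate pair. She needs 25, so the usable fraction would have to fall from 85% to around 30% before she was in real danger.

What could make colonies differ that much from the reads? Recovery allows cells to divide as well as express resistance, but a short recovery and tens of thousands of transformants make sibling picks unlikely. Counterselection can let through vectors with a damaged toxin gene, yet the nearly empty control plate makes that background small. Some spacers might act as promoters or encode something harmful to the host, favoring mutants or dropping out. That would matter if she needed particular designs, but hers are interchangeable, and I see no reason for most short spacers to be toxic.

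The common ends do more than provide priming sites, since they also let unrelated strands anneal in late PCR cycles. The resulting heteroduplexes could look perfect when sequenced as individual strands, then give mixed or rearranged clones. This is the most plausible gap in her simulation. Still, nothing here suggests overamplification, and it would have to spoil roughly two thirds of otherwise good colonies to defeat her. Sequencing the clones should reveal such mixtures. Chimeras formed during PCR should already count against the 85%, provided that figure came from full-length comparison with the designs. Short deletion products may clone preferentially, but they start as a small minority.

Most probably her conclusion is right. I would expect something like 70 to 80 distinct perfect spacers, allowing for failed reads and modest cloning bias, and I am confident she will clear 25. She should go ahead, sequence the 96 colonies and keep 25 different clean matches.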